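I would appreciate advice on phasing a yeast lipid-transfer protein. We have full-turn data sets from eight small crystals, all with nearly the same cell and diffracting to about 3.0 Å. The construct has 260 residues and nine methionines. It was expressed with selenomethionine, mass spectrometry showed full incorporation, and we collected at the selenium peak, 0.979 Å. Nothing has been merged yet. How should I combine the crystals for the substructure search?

Most people would start with AIMLESS, and you should too. Conventional scaling becomes a risk when sulfur is the only anomalous scatterer, since its roughly 1% differences can disappear beneath scaling errors. That situation calls for local scaling and anomalous weighting in phenix.scale_and_merge. You have nine seleniums in 260 residues, measured at the peak, so expect differences several times larger. Index the eight sets consistently, merge them with Friedel mates separate, and run SHELXC and SHELXD normally. Confirm the sites by density modification.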